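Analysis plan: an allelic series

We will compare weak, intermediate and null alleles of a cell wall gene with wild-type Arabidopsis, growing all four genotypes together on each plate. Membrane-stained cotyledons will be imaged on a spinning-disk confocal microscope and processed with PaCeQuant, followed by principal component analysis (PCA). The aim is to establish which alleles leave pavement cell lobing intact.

Overlap with wild type will trigger remeasurement, since a genotype that is more lobed by hand measurement can still overlap in this PCA. PaCeQuant's cells often come out smaller and smoother, and no fixed multiplier reconciles the methods. Using coded copies of the same images, an analyst will outline all in-focus cells meeting each field's diagonal. Circularity (4π × area / perimeter²) and solidity (area / convex hull area) will each be compared with wild type, treating plants as replicates. We will classify an allele as normal only if both confidence intervals rule out a biologically relevant shift.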